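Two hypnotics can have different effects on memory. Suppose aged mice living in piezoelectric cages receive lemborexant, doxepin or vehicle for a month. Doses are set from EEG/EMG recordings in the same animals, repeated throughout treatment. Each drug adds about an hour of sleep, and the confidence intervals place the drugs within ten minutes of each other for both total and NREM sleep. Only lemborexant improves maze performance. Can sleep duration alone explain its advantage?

A motionless, evenly breathing mouse can register as asleep on a piezo sensor even when it is merely sedated. This matters when drugs are matched on piezo estimates, because the overcount can differ between them. Here the match was made with EEG/EMG, so that concern does not apply. The intervals also limit any difference to a small part of the hour gained. The ordinary conclusion therefore stands: duration alone is insufficient to explain the memory advantage. Differences in sleep depth and actions unrelated to sleep remain possible.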